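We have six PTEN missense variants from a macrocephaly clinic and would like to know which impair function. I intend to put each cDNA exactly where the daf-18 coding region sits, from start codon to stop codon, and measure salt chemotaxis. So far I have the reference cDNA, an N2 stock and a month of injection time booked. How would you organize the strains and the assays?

A null-like chemotaxis score can reflect the construct as well as the protein it encodes. Reference PTEN placed between the daf-18 promoter and daf-18 3′ UTR can yield full-length mRNA without rescuing, although one copy can restore behavior in a different layout. Your seamless swap could therefore leave you with nothing to compare.

1. Assemble the reference allele in this order: native promoter, GFP::T2A, in-frame PTEN with its stop codon, unc-54 3′ UTR, and a loxP-flanked cassette with neomycin resistance and pharyngeal GFP. This choice matters most. Take the arrangement whole, since the contributions of its parts are unresolved and support is limited to this gene. Better protein output is only a plausible explanation.

2. Cut just after the start codon, with homology arms of about 500 bp flanking the worm reading frame. Keep the cassette, as expression begins on integration and the marker helps with crosses.

3. Use the same guide and arms, omitting PTEN, to create a matched null.

4. Assay reference, null and N2 on the same day. Let a gradient form overnight from a 50 mM NaCl plug, then run 100–200 adults per plate for 40 minutes. Calculate (A−B)/(A+B), where A is the salt-zone count and B is the control-zone count. Each plate is one replicate. Partial rescue is usable if the gap from the null comfortably exceeds plate variation.

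5. Should rescue fail, overexpress the cDNA from an extrachromosomal array in the relevant tissue. Rescue by the array points toward revising the knock-in's expression design, whatever sequencing and RT-PCR say.

6. Once the reference works, put your six variants into the identical layout and compare them with it. Add inactive G129E, which should resemble the null if rescue requires PTEN activity.

This design will not suit any later work on regulation through the native 3′ UTR. For a human protein that cannot work with worm partners, edit conserved residues in the worm gene instead.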